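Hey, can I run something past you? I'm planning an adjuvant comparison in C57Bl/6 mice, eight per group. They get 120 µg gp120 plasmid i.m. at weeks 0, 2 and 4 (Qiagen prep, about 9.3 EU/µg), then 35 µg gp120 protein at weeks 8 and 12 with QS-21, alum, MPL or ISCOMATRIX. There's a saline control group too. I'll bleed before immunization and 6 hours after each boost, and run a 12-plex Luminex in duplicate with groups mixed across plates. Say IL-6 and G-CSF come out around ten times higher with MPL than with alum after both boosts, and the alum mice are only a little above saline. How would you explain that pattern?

MPL is a lipid A derivative that activates TLR4, driving IL-6 and G-CSF into the circulation within hours. Alum acts mainly at the injection site and produces little systemic cytokine release. Your plasmid carries a TLR4 agonist too, roughly 1,100 EU of endotoxin per dose, but that response subsides within days, and your boosts come four and eight weeks after the last DNA injection. Any lasting priming effect is shared across the adjuvant groups, and the near-saline alum values argue against lingering inflammation.

So the tenfold difference reflects MPL's stronger acute systemic innate stimulation, reproduced at each boost. The alum mice are behaving just as you'd expect at six hours.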